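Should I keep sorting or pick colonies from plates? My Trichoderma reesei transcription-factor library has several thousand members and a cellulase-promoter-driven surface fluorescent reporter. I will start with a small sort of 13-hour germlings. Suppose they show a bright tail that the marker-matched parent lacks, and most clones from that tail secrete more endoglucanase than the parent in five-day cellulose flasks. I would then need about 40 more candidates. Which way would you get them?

Keep sorting germlings. The deciding fact is that, in the case you describe, the bright ones pass the flask assay.

Early sorting runs into trouble when useful clones don't yet look different. That can happen with a glycosylation and protein degradation library in this fungus, which may resemble its parent at 13 hours despite containing hypersecretors. One then examines protoplasts after 72 hours on cellulose. Your library would already separate from its parent, and the separation would lead to better producers, as it can with transcription-factor libraries. Protoplasts would cost you about another week, and you could lose roughly two-thirds of the sorted cells.

I would run the larger screen like this.

1. Prepare fresh spores of the library and the marker-matched parent. Keep that control so that an effect of the marker is not credited to a library construct.
2. Germinate both for 13 hours under the conditions of your small sort, since those are the conditions your flask results support.
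3. Apply the same size gate to both samples, so that clumps are not mistaken for bright individuals.
4. Use the parent to position the fluorescence gate, and sort single germlings from the library's bright tail. Let the recovery and confirmation rates from your small sort determine how many extras you collect.
5. Grow the clones on potato dextrose agar and purify them.
6. Induce each for five days in flasks with 2% microcrystalline cellulose, alongside the parent, and assay endoglucanase in the supernatant.
7. Normalize activity to mycelial protein, because leftover cellulose distorts dry weight.

Direct supernatant screening of picked colonies makes sense when there are few clones or when brightness fails to predict secretion. You would have thousands of clones and a signal that leads to good ones. Book the germling sort, and keep the candidates that hold up in flasks.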